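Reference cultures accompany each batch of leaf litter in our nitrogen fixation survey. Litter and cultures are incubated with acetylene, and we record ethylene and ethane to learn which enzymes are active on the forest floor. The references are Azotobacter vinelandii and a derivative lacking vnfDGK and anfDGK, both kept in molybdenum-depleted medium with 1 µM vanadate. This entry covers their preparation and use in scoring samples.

1. Set zero with cell-free blanks. The deletion strain can match its parent's ethylene output, so subtracting it would erase real activity. It accumulates NifDK, plausibly loaded with vanadium cofactor.

2. Calibrate both references for roughly 2 nmol ethylene/min/mL at OD600 1 and 0.6% ethane. Confirm that 0.3% is detectable, or a small peak could be missed.

3. Treat medium with Mo-starved cells for an hour, centrifuge, filter and keep it in polypropylene, because acid washing leaves trace Mo.

4. Drain stored Mo with at least three passages containing ammonium but no added Mo. Wash and derepress for eight hours at OD600 0.3.

5. Check an active mutant by PCR, NifDK/VnfK/VnfG immunoblots and ICP-MS before discarding it. Each pmol of cellular Mo explains only about 0.2 nmol ethylene/min.

6. Never score litter as containing alternative nitrogenase proteins from ethane alone, since a reference lacking them can give the same fraction. Seek transcript or protein evidence.

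7. Pilot the references beside Mo-replete and ΔnifDK cultures. Evidence for this behavior is slim, and it is untested in other species.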